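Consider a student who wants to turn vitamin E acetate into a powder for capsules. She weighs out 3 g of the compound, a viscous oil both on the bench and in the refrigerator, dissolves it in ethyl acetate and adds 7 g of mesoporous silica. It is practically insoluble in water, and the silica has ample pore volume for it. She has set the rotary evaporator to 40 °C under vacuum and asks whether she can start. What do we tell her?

We tell her to go ahead. Remember when those settings cause trouble. A crystalline drug such as fenofibrate can end up partly crystallized and slow to release, probably because the cool solution saturates before the silica has taken the drug up. In that case we boil the solvent away at atmospheric pressure and save the vacuum for drying. But her compound is an oil even in the refrigerator. It will form no crystals in that flask, so extra heat has nothing to prevent. She should evaporate at 40 °C under vacuum, just as she planned.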